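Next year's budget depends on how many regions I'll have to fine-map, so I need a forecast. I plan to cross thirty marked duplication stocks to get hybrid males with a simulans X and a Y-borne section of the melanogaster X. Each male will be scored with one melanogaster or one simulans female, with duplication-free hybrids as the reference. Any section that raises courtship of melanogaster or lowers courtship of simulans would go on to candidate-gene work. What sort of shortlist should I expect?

As written, I should expect one criterion to give me almost nothing and the other to give me far too much. These males can reject melanogaster females even with a shifted preference, so a real shift could score zero. Meanwhile, carriers average less than half the simulans courtship of duplication-free hybrids, so plenty of ordinary lines would qualify. I couldn't even pin that drop on the duplication, since carriers also differ in eye marker, Y chromosome and stock background.

I need a female that a shifted male might accept. Some of these males court F1 hybrids, so I'll rebuild the plan.

First, I'll breed F1 females from melanogaster LHM × simulans Lhr, the cross for which this is known. The evidence comes from one panel in single-female assays, so I'll pilot a few of my lines and duplication-free males with LHM, F1 and simulans females on the same days.

Second, I'll let that choose the targets. If LHM females get appreciable courtship, they stay. If neither LHM nor F1 gets any, I may simply have sampled no shifted line, and I'll add lines. If LHM gets almost none and F1 gets some, I'll use F1 and simulans.

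Third, I'll confirm that this pair tracks the species difference. Hybrids with the entire melanogaster X should favor F1, and duplication-free hybrids with the simulans X should favor simulans.

Fourth, I'll run all thirty lines with both targets. For each, I'll subtract the fraction courting simulans from the fraction courting F1, looking for a positive difference that survives correction for thirty tests.

Fifth, I'll test independent, overlapping sections. Until they agree, a reversal belongs to the line and could come from its background. Even a nearly identical section may give no clear reversal, which leaves the hit unresolved because scarce courtship means low power.

I should expect an occasional candidate at best. I'll budget for the pilot, the revised screen and the overlap tests, and release fine-mapping money only for confirmed regions.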